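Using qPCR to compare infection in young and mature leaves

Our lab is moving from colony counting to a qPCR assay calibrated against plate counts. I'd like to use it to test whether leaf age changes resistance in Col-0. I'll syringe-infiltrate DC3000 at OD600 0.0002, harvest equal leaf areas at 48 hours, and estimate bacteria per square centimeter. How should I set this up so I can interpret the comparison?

A quick run could label the two ages equally resistant when they aren't. In Col-0, wild-type DC3000 can reach similar populations in young and mature leaves while a coronatine-deficient (cor−) mutant multiplies more in young ones. Switching to qPCR won't uncover that difference, because you would still be measuring the same wild-type populations. Add cor− alongside its parent. Not all labs see the same pattern, so use your first plate of samples to check it.

Grow plants in short days for five to seven weeks. From each, choose adult leaves above leaf ten: young ones with over half their area still dividing, and mature ones at full size without senescence. Infiltrate the strains separately at your planned OD600 of 0.0002 in 10 mM MgCl₂.

Sample at day zero and 48 hours. Plate the day-zero samples if they fall below your qPCR's reliable range, and correct delivery if they differ. Confirm that your primer target is present in both strains and that the calibration holds for both, since qPCR also detects DNA from dead cells. Keep normalizing to leaf area, as plant DNA per area changes with development.

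Convert the readings to log₁₀ bacteria/cm². Subtract the mature mean from the young mean for each strain, attach confidence intervals, and test the age × strain interaction with plant included in the model.

This tells you whether masking occurs, but leaves its cause open. Coronatine could be suppressing salicylic acid defenses in mature leaves, or wild type could be approaching its maximum density at both ages.

Where neither strain shows a gap, report no detectable difference with the intervals, and where the intervals are too broad, repeat with both. Two clear gaps of similar size let you use wild type alone under these conditions. If the cor− gap is clearly larger, keep both strains in the assay and report both.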